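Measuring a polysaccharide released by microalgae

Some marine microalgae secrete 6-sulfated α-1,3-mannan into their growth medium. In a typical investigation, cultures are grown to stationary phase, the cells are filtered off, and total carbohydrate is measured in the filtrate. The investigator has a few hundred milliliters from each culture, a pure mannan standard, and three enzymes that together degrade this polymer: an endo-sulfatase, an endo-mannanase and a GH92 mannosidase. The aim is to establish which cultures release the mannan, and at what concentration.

Enrich the mannan by anion exchange before adding enzymes. Concentrating and desalting alone retains other polymers, and fully active enzymes can give no signal in that mixture. Fresh enzymes, matching replicates and abundant carbohydrate cannot validate such a negative. The evidence for this failure is limited and qualitative, and the inhibitor is unidentified, although fucans are candidates. You can check by digesting one sample before and after purification.

1. Load about 200 mL of filtrate, which can suffice for a good producer. Wash with 1.35 M NaCl, elute with 2.5 M and desalt. For a new strain or resin, collect salt steps and locate the mannose-rich fractions by acid hydrolysis.

2. Digest with all three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts to supply calcium. Include a heat-inactivated control.

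3. Measure reducing sugars with the PAHBAH assay. The main product is mannose-6-sulfate, so a free-mannose assay requires a second, exo-acting mannose-6-sulfate sulfatase. On fluorophore-assisted electrophoresis, expect a ladder after the first two enzymes and the sulfated monomer after GH92.

4. Subtract the control and calibrate against digested pure mannan. Pass a known amount through the column to measure recovery, expecting roughly 80%. Do not substitute preparative yield, which can be severalfold lower. Calculate culture concentration = mannan mass in eluate / (fractional recovery × culture volume). Quantification is established for only one species, so verify it for yours.

5. Check each negative by adding equal amounts of pure mannan to the purified sample and to buffer. A smaller signal gain in the sample calls for further purification.

Report "not detected" only after purification, a suitable readout and good spike recovery. Otherwise, report "inconclusive" and retest. Even a valid negative leaves differently structured mannans possible.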